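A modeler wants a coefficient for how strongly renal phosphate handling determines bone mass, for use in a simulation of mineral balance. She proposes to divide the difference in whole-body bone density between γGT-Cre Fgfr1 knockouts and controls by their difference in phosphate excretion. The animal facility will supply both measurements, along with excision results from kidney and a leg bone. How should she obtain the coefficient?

Her numerator includes vertebrae, but her validation covers only a leg. These knockouts often have unexplained vertebral and tail malformations, and weak evidence shows spinal excision despite negative long bone. Write the density difference as R + S, where R reflects phosphate handling and S is anything else, including deformity. Dividing by the excretion difference P gives R/P + S/P, and S is unknown. She therefore needs separate spinal PCR in Cre-positive flox/+ mice with Cre-negative controls, plus cohort-wide tail inspection and radiographs. If spines are positive or malformed, the coefficient is potentially confounded and should stay out of the simulation.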